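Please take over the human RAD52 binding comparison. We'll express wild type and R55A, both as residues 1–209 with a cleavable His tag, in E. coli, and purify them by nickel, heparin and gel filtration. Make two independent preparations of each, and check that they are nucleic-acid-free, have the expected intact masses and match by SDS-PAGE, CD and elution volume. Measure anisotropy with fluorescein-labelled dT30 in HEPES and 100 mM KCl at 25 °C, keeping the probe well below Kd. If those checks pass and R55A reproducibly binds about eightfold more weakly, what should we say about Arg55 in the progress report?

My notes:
Before drafting anything, I need to work out what an eightfold shift would belong to. Residues 1–209 form the DNA-binding domain, which assembles into an eleven-membered ring and lacks the regions that engage RPA and RAD51. The mutant therefore loses eleven arginines per ring, and one dT30 spans several subunits. Eightfold is about 1.2 kcal/mol at 25 °C, but I can't assign that energy to one contact. The comparison itself stands, since both proteins share the truncation and retain the groove where Arg55 sits.

Could the mutant just be a worse preparation? A basic protein from E. coli can bring nucleic acid along, and a substitution could disturb folding or assembly. But contamination is checked directly, intact mass covers clipping and tag removal, and matching CD and elution volumes argue against unfolding or broken rings. An inactive fraction would need to account for nearly nine tenths of the mutant, twice, without showing anywhere. That is implausible.

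The probe is DNA plus a dye, and fluorescein can touch protein or change brightness on binding. Both proteins see the same label, though, and a dye effect large and selective enough to produce this gap is unlikely. Poly-dT has no hairpins to melt, and keeping it well below Kd means I am measuring affinity instead of titrating sites.

RAD52 also has a second, outer DNA-binding surface, which might supply some of the mutant's remaining affinity. If so, the measured shift would understate the damage to the inner groove. That would still leave Arg55 contributing, which is all the report needs to say.

If the results come in as described, I'll be confident enough to write this without further experiments: “Arg55 contributes to single-stranded DNA binding by human RAD52(1–209). Replacing it with alanine weakened apparent affinity for dT30 about eightfold in 100 mM KCl at 25 °C, across two independent preparations, with no detectable change in secondary structure or oligomeric state.”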